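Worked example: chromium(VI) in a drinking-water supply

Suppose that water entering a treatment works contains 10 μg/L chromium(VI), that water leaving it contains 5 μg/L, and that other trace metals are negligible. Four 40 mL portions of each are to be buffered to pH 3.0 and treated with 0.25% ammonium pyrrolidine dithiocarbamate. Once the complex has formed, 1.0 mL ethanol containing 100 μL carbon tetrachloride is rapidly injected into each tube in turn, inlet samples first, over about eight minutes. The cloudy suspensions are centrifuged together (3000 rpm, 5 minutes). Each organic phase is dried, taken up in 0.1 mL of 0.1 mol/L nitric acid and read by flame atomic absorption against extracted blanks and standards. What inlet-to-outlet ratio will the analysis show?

The order of injection is the first thing I want to examine. The inlet tubes spend about four minutes longer, on average, as cloudy suspensions, so slow extraction would favour them and inflate the ratio. For that to matter, transfer would have to take minutes. Rapid injection with ethanol, however, disperses the carbon tetrachloride into droplets a few to tens of micrometres across. Taking a rough diffusion distance of 50 micrometres and a diffusion coefficient of 5 × 10⁻¹⁰ m²/s, I get a timescale of seconds. The complex has already formed, so even the last tube should be essentially equilibrated by the time the centrifuge is loaded.

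Next I wonder about chromium(III), since the works may remove chromium(VI) by reducing it. If all the missing chromium stayed in the water and were extracted, the ratio would collapse towards one. But hydrated chromium(III) exchanges ligands very slowly and is barely extracted at pH 3 without heating, whereas chromium(VI) reacts readily with the dithiocarbamate. Its contribution should be small.

Finally, is there enough signal for a flame? The portions contain 0.4 and 0.2 μg of chromium(VI), giving 4 and 2 mg/L in 0.1 mL at full recovery. Those are measurable with small-volume sample introduction, even with moderate losses. Some solvent will dissolve in the water and some residue may resist redissolving, but those fractional losses should be alike in inlet samples, outlet samples and extracted standards.

I expect the analysis to show about 10 μg/L at the inlet and 5 μg/L at the outlet, a ratio of about 2:1, with no appreciable bias from the injection order.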